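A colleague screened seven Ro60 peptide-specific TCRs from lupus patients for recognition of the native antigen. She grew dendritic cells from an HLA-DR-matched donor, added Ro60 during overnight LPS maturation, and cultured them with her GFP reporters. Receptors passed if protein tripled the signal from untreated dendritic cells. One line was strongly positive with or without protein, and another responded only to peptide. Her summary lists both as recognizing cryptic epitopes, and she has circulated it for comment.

Neither call is supported yet, and the bright line matters most. Dendritic cells express Ro60, so this TCR may be responding to naturally processed antigen in the very well used as its negative control. Tripling could be impossible.

She should add HLA-DR blockade and isotype, at 10 µg/mL apiece, to untreated and loaded cells, and include reporters alone to check for tonic activity. If untreated-with-isotype exceeds untreated-with-blockade by more than replicate and irrelevant-TCR variation, the receptor stays. She should then assess loaded minus untreated GFP on that donor's monocytes or PBMCs, where a need for added Ro60 may remain apparent. Precedent for constitutive activation is slim, and claiming an endogenous source will take Ro60 knockdown plus further donors sharing only the restricting allele.

The peptide-only line needs better antigen delivery. She should preincubate Ro60 for an hour with high-titer anti-Ro60 patient IgG, for final concentrations of 2 and 20 µg/mL respectively, with IgG-only and healthy-IgG controls. Poor processing becomes a reasonable reading only if its baseline is low and it ignores complexes that activate another reporter.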